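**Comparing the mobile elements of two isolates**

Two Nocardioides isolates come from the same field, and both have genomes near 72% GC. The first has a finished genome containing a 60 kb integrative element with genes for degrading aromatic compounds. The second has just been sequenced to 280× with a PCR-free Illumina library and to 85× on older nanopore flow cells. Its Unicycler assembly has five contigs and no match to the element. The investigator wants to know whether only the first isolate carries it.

A failed search has two explanations: the cell lacks the element, or the assembler left it out. The second is plausible here because Unicycler lays its foundation with short reads. Where extreme GC leaves holes in that foundation, long reads do not reliably fill them. Hundreds of kilobases can go missing despite a deep, PCR-free library, which is ample room for a 60 kb element.

**Start again from the nanopore data.** Run Canu without the Illumina reads, so that their gaps cannot shape the result. Confirm by subsampling that total length and contiguity have stopped improving. Allow for needing roughly 70×.

**Correct the new contigs.** Apply Pilon with the short reads, as long-read polishing alone leaves too many indels with older chemistry. Apparent frameshifts remain doubtful wherever uniquely mapped short reads are lacking.

**Measure the difference.** After excluding contaminant contigs and duplicated ends, subtract the hybrid length from the long-read length and divide by the hybrid length. Locate the extra DNA by alignment. Suspect library bias where nanopore depth is typical but Illumina depth collapses.

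**Search both assemblies.** Annotate each and compare elements at the nucleotide level, where frameshifts cannot mask a match. Note elements that are fragmented or lie at contig boundaries. Keep the hybrid, which may contain a small plasmid that Canu missed.

**Consult the reads.** Align the second isolate's raw long reads to the first isolate's genome. Reads covering the entire element indicate carriage. An element with no specific coverage, preferably with reads crossing the empty insertion site, supports absence.

**State the conclusion.** The element is "absent" only if both the raw reads and long-read assembly say so. Failing that, name the method and use "not detected in this assembly".

Findings differ between laboratories, and evidence above 70% GC is sparse. Use these checks to establish whether your own hybrid has lost anything.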